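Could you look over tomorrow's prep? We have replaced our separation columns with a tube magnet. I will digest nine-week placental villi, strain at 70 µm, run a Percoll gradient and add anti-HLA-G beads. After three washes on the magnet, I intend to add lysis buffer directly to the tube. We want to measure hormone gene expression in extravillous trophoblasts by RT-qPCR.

Your starting material is digested villi, which shed multinucleated syncytiotrophoblast fragments rich in hormone transcripts. These can pass through your strainer and gradient, and they stain weakly for HLA-G, so washing on a magnet may leave them with your cells. Carryover with tube magnets is poorly characterized, so check yours.

Resuspend the bound material in cold buffer and view a little with Hoechst under the microscope. Look for large bodies with several nuclei in one cytoplasm. Micropipette the smaller, single-nucleus cells into a fresh tube, confirm that fragments have stayed behind, and only then lyse.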